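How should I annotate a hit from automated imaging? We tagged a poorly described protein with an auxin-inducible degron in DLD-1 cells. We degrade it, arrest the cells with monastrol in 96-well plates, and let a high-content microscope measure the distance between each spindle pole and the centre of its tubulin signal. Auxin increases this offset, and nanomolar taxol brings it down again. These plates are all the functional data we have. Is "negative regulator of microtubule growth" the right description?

**Best answer**

For now, write "involved in spindle microtubule dynamics, direction undetermined". Your offset measures aster asymmetry, and taxol-reversible asymmetry can also appear when cells lose a protein that builds and stabilises microtubules. A degron gives cleaner removal and software gives steadier scoring, but neither separates those possibilities. Your label could be the reverse of the truth.

Here is how to find out.

1. Keep the plates as your screen, using 70 µM monastrol for three hours with and without 2 nM taxol.

2. Make spindle regrowth your priority. Put degraded and control cells on ice for one hour, add warm medium, and fix at intervals. Calculate prometaphase spindle volume from z-stacks. A lag after degradation points towards an assembly promoter. Fix a sample before warming too, since leftover microtubules can mimic faster assembly.

3. Purify the protein and add it at 1 µM to 2.5–5 µM tubulin with 1 mM GTP at 37 °C. Pick a tubulin level at which neither buffer nor BSA gives assembly, and monitor absorbance at 340 nm. Inspect the product under a microscope, because aggregates and bundles scatter light as well. Look for inhibition separately, with enough tubulin for the controls to polymerise.

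4. Assemble 12 µM tubulin for an hour without taxol, across a protein series reaching about 5 µM. After 30 minutes of chilling, centrifuge in the cold. A higher pellet/(pellet + supernatant) than in buffer indicates stabilisation.

5. Annotate the role on which the cell and tube experiments agree, even if it contradicts your first impression. Any statement about plus-end velocity also needs EB3 tracking during mitosis, as bulk readouts blend nucleation, elongation and stability.

The basis for this warning is narrow: one protein in HeLa cells, without direct growth rates. Results elsewhere are mixed, so use these assays to check what the offset means in your line.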